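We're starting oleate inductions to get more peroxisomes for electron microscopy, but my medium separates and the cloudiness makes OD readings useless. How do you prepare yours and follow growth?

Emulsify the oleate with Tween before adding it. A standard recipe is 0.1% oleic acid and 0.2% Tween 40 in 0.3% yeast extract, 0.5% peptone and 0.5% potassium phosphate at pH 6. Warm the oleate and Tween together, vortex or sonicate in a little water until uniformly milky, then stir into warm autoclaved medium. Cloudiness is normal, but an oil layer means you should remake it.

For OD, pellet 1 mL, wash twice in water and read against water, or count cells in a haemocytometer.

For S. cerevisiae, pregrow in 0.3% glucose, shift at about OD 0.2 and induce for 14 to 18 hours at 30°C. Expect little growth, so judge induction with a fluorescent peroxisomal marker, and wash off the oleate before fixing.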